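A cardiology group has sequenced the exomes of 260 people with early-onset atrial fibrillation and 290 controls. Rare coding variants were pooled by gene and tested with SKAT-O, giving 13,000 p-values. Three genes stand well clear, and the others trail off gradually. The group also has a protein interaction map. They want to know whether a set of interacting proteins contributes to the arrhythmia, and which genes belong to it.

The telling detail is that 550 people supply only a handful of rare-variant carriers per gene. Many causal genes will therefore rank high without reaching significance.

Null genes, meanwhile, have roughly uniform p-values, so about 13,000 × t fall below any threshold t. At rank j, the estimated false share is thus 13,000 × p(j)/j, which climbs quickly beyond the strong hits.

If causal proteins interact while chance hits are scattered, connectivity can separate them. HotNet2 exploits this by diffusing scores, called heat, across the map. Too little heat travels to rescue a gene that starts cold, so the output is essentially a subset of the input.

Two bounds follow. The input must reach past significance, because a false discovery rate cutoff of 0.05 discards the genes you hoped to gain and may leave too few for the program to run. It must also stay short, because heated null genes connect by accident. With 50 or 100 inputs, most reported genes can be false. An inflection in the local false discovery rate curve is too unstable to locate the compromise.

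These bounds motivate a working rule:

1. Order all m p-values from smallest to largest.
2. Calculate q(i) = min over j ≥ i of m × p(j)/j.
3. Select mapped genes with q < 0.5. If fewer than 20 qualify, as is usual, select the 20 best-ranked mapped genes.
4. Assign them heat −log p, assign zero elsewhere, and run HotNet2.
5. Report all four edge thresholds, δ, marking the genes that persist.
6. Examine each member's own evidence, and list strong unconnected hits separately.

The number 20 does not follow from the algebra. It is a practical floor supported only by simulation, so check your result by permuting case-control labels and repeating everything, including selection. Expect little gain if the causal genes are unconnected.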